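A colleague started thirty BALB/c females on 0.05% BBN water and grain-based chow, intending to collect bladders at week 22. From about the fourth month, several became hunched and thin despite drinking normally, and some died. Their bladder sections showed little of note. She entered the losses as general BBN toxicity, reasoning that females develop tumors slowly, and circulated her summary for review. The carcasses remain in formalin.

The likeliest cause is invasive urothelial cancer of the ureter or renal pelvis, which bladder sections cannot reveal. Roughly nine in ten evaluable BALB/c females on this regimen have it by weeks 17–20, against a fifth or fewer with bladder cancer, and early deaths are common. She should section both kidneys and both whole ureters from every carcass, even where they look healthy. The attribution remains an inference until she finds invasion. Her next cohort should finish around week 17 on the same recorded chow, since diet can alter tumor location.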